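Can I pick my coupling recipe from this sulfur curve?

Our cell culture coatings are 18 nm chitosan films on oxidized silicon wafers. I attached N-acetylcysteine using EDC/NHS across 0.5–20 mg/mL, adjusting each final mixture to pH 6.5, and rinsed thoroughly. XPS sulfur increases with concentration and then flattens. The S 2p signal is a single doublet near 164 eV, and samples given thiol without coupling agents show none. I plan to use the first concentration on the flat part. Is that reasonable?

Yes, that is a sound choice for these samples.

A rise in sulfur can mislead when a very thin chitosan layer is adsorbed on gold. There, excess thiol seems able to take the polymer's place on the metal, adding sulfur while the coating comes away. One then has to rule out thinning and a growing substrate signal before comparing loadings.

Your films sit on silicon oxide, which does not bind thiols in that way. N-acetylcysteine has no metal surface to compete for, so this mechanism places no ceiling on your concentration. You have also dealt with the ordinary concerns. Holding the pH at 6.5 guards against acid dissolving the chitosan, the 164 eV position fits thiol or disulfide rather than buffer residue, and the blank result without coupling agents argues against simple adsorption.

Plot atomic percent sulfur against concentration, with the scatter between replicates, and take the lowest concentration that is indistinguishable from the plateau. Going higher would consume more reagent for no measurable gain. You can prepare your culture coatings with that recipe.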